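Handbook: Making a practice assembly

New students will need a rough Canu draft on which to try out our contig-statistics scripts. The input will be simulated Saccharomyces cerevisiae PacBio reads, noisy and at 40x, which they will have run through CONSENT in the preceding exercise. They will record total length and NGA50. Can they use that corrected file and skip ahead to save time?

How well CONSENT reads suit Canu depends on the data set. With Canu's correction disabled, they reduce NGA50 more than tenfold for simulated C. elegans and real Arabidopsis, which is why Canu normally gets raw reads. For simulated yeast, the penalty is only about a tenth of NGA50.

1. Note the source and purpose of the reads. These are simulated yeast reads for a rough draft, so the small penalty is acceptable and the shortcut is appropriate.
2. Run `canu -p practice -d practice genomeSize=12m -corrected -pacbio consent.fasta`. Marking the reads as corrected skips a slow stage.
3. Record the total length and the length in contigs above 50 kb beside the expected 12 Mb. We do this for every assembly because it quickly exposes a gross failure.
4. Write down NGA50 together with the name of the corrector, so that anyone reading the figure knows which pipeline produced it.
5. Use this draft for the scripting exercise, with no second assembly from raw reads.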